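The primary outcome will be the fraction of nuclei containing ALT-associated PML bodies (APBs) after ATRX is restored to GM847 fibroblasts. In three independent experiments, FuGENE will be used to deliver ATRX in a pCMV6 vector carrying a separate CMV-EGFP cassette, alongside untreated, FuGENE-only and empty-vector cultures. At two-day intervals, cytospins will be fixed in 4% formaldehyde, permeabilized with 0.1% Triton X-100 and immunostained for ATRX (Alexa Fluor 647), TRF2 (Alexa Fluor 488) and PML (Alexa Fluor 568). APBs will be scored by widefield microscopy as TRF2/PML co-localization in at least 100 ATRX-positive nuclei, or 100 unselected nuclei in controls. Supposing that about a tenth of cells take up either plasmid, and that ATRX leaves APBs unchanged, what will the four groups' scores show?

Scoring only expressing cells matters if expression itself reduces APBs or their visibility. Protein burden alone is unlikely to dismantle them, but EGFP enters nuclei, remains fluorescent after formaldehyde fixation and shares the Alexa Fluor 488 channel. Under widefield illumination, its diffuse glow will obscure TRF2 foci. Nearly every ATRX-positive nucleus will be affected, against only about a tenth of unselected empty-vector nuclei, so that control will not expose the artefact. We should remove the EGFP cassette or move TRF2 to another channel, and compare transfected cells in both plasmid groups.

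As planned, untreated and FuGENE-only scores will match, empty vector will score at most slightly lower, and ATRX will score lowest, falsely suggesting repression.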